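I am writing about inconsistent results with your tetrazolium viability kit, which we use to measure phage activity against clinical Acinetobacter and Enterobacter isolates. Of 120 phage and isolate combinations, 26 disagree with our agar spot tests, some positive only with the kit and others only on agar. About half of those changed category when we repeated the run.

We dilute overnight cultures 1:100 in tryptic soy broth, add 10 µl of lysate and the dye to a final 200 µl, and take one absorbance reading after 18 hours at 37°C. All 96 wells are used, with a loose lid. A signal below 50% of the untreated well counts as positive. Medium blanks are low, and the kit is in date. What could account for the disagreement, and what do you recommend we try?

The likeliest cause is the single 18 hour reading, with evaporation and variable phage dose adding to the poor repeatability.

1. Resistant cells can regrow after early lysis, and the coloured product accumulates, so an active phage can look negative. Read every 15 to 30 minutes and compare curves. Alternatively, add dye to separate plates at about 5 and 18 hours, reading before the controls saturate.
2. Outer wells evaporate under a loose lid. Fill them with sterile water, use the inner 60, and run triplicates.
3. Overnight cultures and lysates vary in strength. Use about 10^5 log phase cells per well with titred phage at MOIs of 0.1 and 10. Include a lysate and dye blank.
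4. The assays measure different things. Concentrated spots can clear without phage replication, while some phages suppress broth cultures but plaque poorly. Spot tenfold dilutions and look for individual plaques. In A. baumannii, a phage can replicate in broth without plaquing or reducing growth, so neither assay excludes infection.

First check whether the combinations that switched lie near your 50% cutoff. If so, treat roughly 40 to 60% as indeterminate. Then rerun six discordant and two concordant pairs with these changes on two days, following OD600 in parallel wells without dye. Suppression followed by recovery indicates regrowth, while colour that disagrees with turbidity suggests clumping or a dye problem. If the wells are free of clumps, please send us the readings and lot number. Settle persistent disagreements by measuring whether phage titre rises in broth: grow the isolate with about 10^4 PFU/ml for three days, transferring 1:100 daily, then titre on a strain where the phage plaques, alongside phage-only and bacteria-only controls.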